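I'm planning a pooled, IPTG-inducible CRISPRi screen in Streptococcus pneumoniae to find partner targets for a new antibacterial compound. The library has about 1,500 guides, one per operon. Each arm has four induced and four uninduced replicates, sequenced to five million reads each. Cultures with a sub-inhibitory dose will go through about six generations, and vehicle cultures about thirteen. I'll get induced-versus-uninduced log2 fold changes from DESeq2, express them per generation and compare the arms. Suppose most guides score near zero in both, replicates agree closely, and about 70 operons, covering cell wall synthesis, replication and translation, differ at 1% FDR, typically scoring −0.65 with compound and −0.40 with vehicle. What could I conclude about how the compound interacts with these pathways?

Start by turning those scores back into what was measured. With compound, −0.65 over six generations is a log2 change of about −3.9. With vehicle, −0.40 over thirteen is about −5.2. The guides therefore fell to roughly 7% and 3% of their uninduced abundance, and the apparent extra sensitivity only appears after division.

That division assumes depletion continues at a steady rate. For strong knockdowns of essential genes, it may well flatten. Some cells escape repression or induce poorly, and arrested or dead cells can still contribute DNA. If depletion levels off at a few percent, the vehicle cultures keep adding generations to the denominator with little further loss. A guide that fell at −0.65 per generation for eight generations and then stopped would give exactly your two scores, with no drug interaction at all.

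Sequencing depth is unlikely to be the limit, since an average guide starts with about 3,300 reads and would retain about ninety. A delay while existing protein dilutes out would tend to weaken the shorter arm's score, which is the opposite of your result. General effects of IPTG should largely cancel across guides, and the neutral majority makes normalisation reasonably safe. Knocking down whole operons blurs which gene is responsible, but does so in both arms.

The close replicates and low FDR cannot settle this, because a plateau would be reproducible too. Nor do the neutral guides help, since zero divided by either duration remains zero. Cell wall synthesis, replication and translation are also just where you would expect the strongest depletion without any compound, so their shared shift points towards a common measurement effect.

I would conclude that these operons matter for growth in both conditions, but that the screen has not shown sensitisation, or protection either. Before choosing partner targets, compare the arms at matched generations by harvesting vehicle cultures at six as well. If those also reach about −3.9, the apparent interaction disappears. I am very sure the proposed comparison cannot establish an interaction, and think a plateau is the likeliest explanation, though a few real hits could be hidden within it.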